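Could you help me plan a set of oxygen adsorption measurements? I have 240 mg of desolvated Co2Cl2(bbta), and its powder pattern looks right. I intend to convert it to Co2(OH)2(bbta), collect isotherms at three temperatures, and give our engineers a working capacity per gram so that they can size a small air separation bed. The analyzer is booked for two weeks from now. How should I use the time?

Spend most of it making a pure sample, because every capacity you report is divided by its mass. The published KOH exchange can leave significant Co(OH)2 in the product. If a tenth of your powder is nonporous, uptake will read about a tenth low and the bed will be oversized.

Use a weak base in large excess. Soak your batch in 240 mL of 1 M aqueous ammonia for 24 hours at room temperature, filter, and repeat twice with fresh solution. Follow with three days in water, changed daily, and continue if the liquid remains basic. Filter, rinse with methanol, activate under vacuum at 160 °C for 12 hours, and keep the solid under nitrogen.

Results differ between laboratories, so verify your batch before the full series. Look for Co(OH)2 near 19°, 32.5° and 38° 2θ with Cu Kα radiation. Order chlorine and CHN analyses too, since diffraction misses amorphous material. Collect the remaining isotherms once you see a BET area near 1470 m²/g and O2 uptake near 7.6 mmol/g at 195 K and 1 bar.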